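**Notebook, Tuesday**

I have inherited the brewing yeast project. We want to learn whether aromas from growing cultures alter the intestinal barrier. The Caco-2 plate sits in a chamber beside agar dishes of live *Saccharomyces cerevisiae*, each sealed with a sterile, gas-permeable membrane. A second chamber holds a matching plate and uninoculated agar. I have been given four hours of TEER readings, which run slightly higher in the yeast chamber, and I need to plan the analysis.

Live yeast and an early rise make me ask where the yeast actually are. On the monolayer, they would lift TEER nonspecifically for some six hours, perhaps by accumulating there, and could disguise failing junctions. I would need tracer flux in that case.

Ours stay inside sealed dishes, and only gases reach the epithelium, so I can use these readings. I will subtract blanks, express each insert relative to baseline, and compare chambers across independent runs. If temperature and medium pH match, I will read a consistent increase as tightening.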